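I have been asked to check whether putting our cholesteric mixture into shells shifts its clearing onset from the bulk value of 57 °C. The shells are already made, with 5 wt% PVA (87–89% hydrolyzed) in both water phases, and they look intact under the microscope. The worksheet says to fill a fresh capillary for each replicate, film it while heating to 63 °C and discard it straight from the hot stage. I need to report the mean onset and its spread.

Whether a PVA grade will hold cholesteric shells together depends on the transitions they pass through, and in which direction. Partially hydrolyzed PVA can carry shells through heating, but they may burst within seconds of cooling back from the isotropic phase. If I needed cooling data or wanted to recover the sample, I would remake them with at least 98% hydrolysis.

Here each capillary is heated once and thrown away. All my observations are finished before order returns, so rupture on cooling cannot affect the answer. The existing shells are suitable, and I will follow the worksheet.

I will approach clearing at about 0.3 K/min and note the temperature at which isotropic regions first appear. With this grade, focal conic domains may develop roughly 1.5 K earlier as the anchoring changes, but those regions are still cholesteric and do not count as clearing. I will measure the bulk mixture on the same stage at the same rate, then report the mean shell onset, its spread across capillaries and its difference from the bulk.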